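A fungal biologist would naturally assume that minimal medium, with its clean background, best shows what an enzyme does. Yet Aspergillus makes detectable Och1-dependent sugar chains in complex broth and not in minimal medium, probably because the gene needs a cue. Omit the condition that brings out a difference, and mutant and parent look alike.

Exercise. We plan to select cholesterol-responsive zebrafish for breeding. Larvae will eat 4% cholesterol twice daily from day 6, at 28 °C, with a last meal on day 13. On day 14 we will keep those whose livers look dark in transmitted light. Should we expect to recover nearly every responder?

Solution. Each animal is judged once, under little strain, and traits that emerge under demand can then go unseen. The larva's recent meal corresponds to the minimal medium, and liver darkness to the sugar chains. Expect to discard roughly a quarter of the responders, though that estimate is rough.

Unlike the fungus, these larvae need something withheld. Fasting may shift fat into the liver. One day is little better than none, whereas two reveal nearly all responders. Move the larvae to clean, food-free water on day 13 and select on day 15, about 48 hours later, checking that equally fasted siblings on plain food stay clear.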